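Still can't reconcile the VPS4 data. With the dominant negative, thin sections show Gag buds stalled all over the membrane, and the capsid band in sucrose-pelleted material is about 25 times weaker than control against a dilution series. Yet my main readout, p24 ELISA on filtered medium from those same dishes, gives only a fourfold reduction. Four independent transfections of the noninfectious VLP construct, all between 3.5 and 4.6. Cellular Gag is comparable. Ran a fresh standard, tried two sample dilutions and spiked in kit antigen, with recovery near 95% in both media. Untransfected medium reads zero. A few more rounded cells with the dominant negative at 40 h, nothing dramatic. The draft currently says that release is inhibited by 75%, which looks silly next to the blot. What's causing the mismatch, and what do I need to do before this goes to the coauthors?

Most likely your ELISA is also counting Gag that isn't in particles. Blocking budding need not hold back free antigen, which can then make up most of the p24 in the medium. Dominant negative VPS4 is also toxic by 40 h, and a few leaky cells can add more. Soluble antigen passes the filter but stays above the sucrose. If control is 100 units, mostly particulate, and the mutant releases 4 in particles, just 21 units of free antigen gives your fourfold result. Your controls show that the ELISA works, but cannot tell you what form the antigen is in. Fourfold is therefore probably a lower bound on the particle effect, but free antigen doesn't dominate in every system, so check it in yours as below.

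The other real possibility is that the capsid band exaggerates the block. Budding defects impair Gag processing, so some pelleted signal may be in Pr55, p41 or CA-SP1. Check the whole lane on your existing blots first.

Then do one fractionation, using retained medium if you have it:

- Save some of each filtered medium as input, and spin equal volumes through 20% sucrose, for example at 100,000 × g for 90 minutes at 4 °C. Run the ELISA on input, supernatant, cushion and pellet with identical detergent lysis, and calculate total amounts and the fraction that pellets in each condition.
- If the pellets differ about 25-fold and most mutant p24 stays on top, you have your answer. If they differ only fourfold, blot those same pellets and quantify all Gag species, bearing in mind that many kits detect Pr55 poorly.
- If the fractions don't add up to the input, or control p24 pellets poorly, fix recovery before quoting a number. Losing part of the small mutant pellet would exaggerate the block.
- In the next transfections, harvest at 20 to 24 h and measure LDH in the medium. Less leakage and closer agreement would implicate toxicity. Use less VPS4 plasmid if leakage persists.

Take out the 75% claim, since total p24 cannot tell you what percentage of particles was held back. For now, write that "dominant negative VPS4 reduced pelletable capsid approximately 25-fold, while total p24 in filtered medium fell approximately fourfold." For the final figure, report pelleted Gag as a fraction of cellular plus pelleted Gag across at least three transfections. The coauthors can see the draft with that wording now, since the EM already supports a budding block.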